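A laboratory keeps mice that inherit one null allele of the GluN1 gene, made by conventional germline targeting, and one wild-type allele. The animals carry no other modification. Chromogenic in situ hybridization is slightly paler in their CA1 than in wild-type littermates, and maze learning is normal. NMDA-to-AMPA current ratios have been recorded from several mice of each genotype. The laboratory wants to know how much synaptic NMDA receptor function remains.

Staining pools signal nonlinearly from many packed neurons. If Cre eliminates receptors from a fraction p and the others retain current I, the mean is (1−p)I, which looks like a uniform reduction. Staining can stay nearly normal even with p around one half, so such mice need cell-by-cell scoring.

Here, however, every neuron inherited the same single working allele. No recombination divides the population, and the mean describes one genetic class of cells. Average the ratios within each mouse, then compare genotypes as usual, reporting the difference with a confidence interval.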